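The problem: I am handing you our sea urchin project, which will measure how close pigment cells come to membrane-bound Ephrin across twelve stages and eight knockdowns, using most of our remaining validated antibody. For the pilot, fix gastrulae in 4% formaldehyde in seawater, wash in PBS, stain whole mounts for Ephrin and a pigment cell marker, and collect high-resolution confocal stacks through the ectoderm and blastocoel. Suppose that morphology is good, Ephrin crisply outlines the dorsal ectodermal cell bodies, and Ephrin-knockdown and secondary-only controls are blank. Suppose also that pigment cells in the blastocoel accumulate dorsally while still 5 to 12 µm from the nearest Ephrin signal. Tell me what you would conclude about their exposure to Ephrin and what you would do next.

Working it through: My first reading is that the pigment cells gather dorsally without touching Ephrin, which would suggest that something else draws them there. Before spending the antibody on that, I need to believe the gap.

Could the stain be misleading me? The blank knockdown and secondary-only controls make it convincingly specific. Could it be optics? Five to twelve micrometres is well above confocal resolution, even axially. Gross shrinkage also fits poorly with the good morphology.

But good morphology only vouches for the large structures. Formaldehyde crosslinks proteins fairly slowly and stabilises lipid membranes poorly, and very thin protrusions often retract or break during fixation and washing. I know that sea urchin mesenchyme and ectodermal cells extend fine filopodia into the blastocoel, and that these can easily span this distance. If Ephrin travels along ectodermal protrusions, losing them would leave exactly these crisp cell bodies and an apparently empty gap. Pigment cells could equally reach across with processes that are destroyed or that their marker doesn't fill. Neither control tests for a structure that has vanished.

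So I may be measuring the distance between cell bodies whose membranes touch in life. Repeating that across twelve stages and eight knockdowns would give consistent numbers with the same ambiguity, and a knockdown that abolished protrusions might even look unchanged. I think bridging is quite plausible, though whether the bridges carry Ephrin is open.

I conclude only that pigment cells lie 5 to 12 µm from the Ephrin that survives this preparation, and that their exposure is undetermined. I would hold the large series and image live gastrulae with a mosaic membrane label, which costs no antibody, to see whether protrusions cross the gap. If they do, I would use one small aliquot on embryos fixed rapidly with a little added glutaraldehyde, quenched and washed gently, to confirm that both the protrusions and the specific staining survive. The remaining antibody gets committed once the fixed embryos show the same reach as the living ones.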